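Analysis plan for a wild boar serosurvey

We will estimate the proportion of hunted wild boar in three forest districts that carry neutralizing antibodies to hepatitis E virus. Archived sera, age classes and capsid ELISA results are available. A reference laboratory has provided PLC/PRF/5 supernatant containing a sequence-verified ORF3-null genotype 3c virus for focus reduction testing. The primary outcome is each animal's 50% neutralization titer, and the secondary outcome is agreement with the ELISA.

The usual approach would treat an ORF3-null stock as naked and add it directly to serum, which could classify even strongly positive boar as negative. The mutant leaves PLC/PRF/5 cells quasi-enveloped, with its capsid out of the antibodies' reach. We would underestimate prevalence and wrongly blame the ELISA for the disagreement.

Only results obtained with stripped virus will therefore enter the analysis. The stock will receive 1% sodium deoxycholate for 2 hours at 37°C, undergo 50 kDa ultrafiltration, and be dosed by its post-treatment focus titer. Processed virus-free medium must leave the cells healthy.

Because the supporting evidence is narrow, we will first test known positive and negative boar sera against treated and mock-treated stock. Survey testing will begin once the positive serum neutralizes treated virus in a dose-dependent manner and the negative serum does not. Infection scattered across all positive-control dilutions will prompt a density check for residual envelope.

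We will summarize reciprocal 50% titers by district and age as anti-capsid activity, making no claim about protection from circulating virus.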